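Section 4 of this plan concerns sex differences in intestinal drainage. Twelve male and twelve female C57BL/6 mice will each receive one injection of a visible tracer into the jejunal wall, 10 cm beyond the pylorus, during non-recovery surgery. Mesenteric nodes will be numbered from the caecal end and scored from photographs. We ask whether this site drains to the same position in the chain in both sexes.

Which nodes take up color depends on the tracer as well as the anatomy. In mouse intestine, 2% Evans blue and Chicago blue disperse too widely for a node to be attributed to one site, while Pelikan India ink leaves nodes visibly unmarked. AMI black Chinese calligraphy ink forms a confined deposit and reaches the draining node in seconds. Because this ranking is qualitative and covers one product per ink type, we specify the tracer by brand.

Each mouse will receive 10 µl of the AMI ink, as supplied, through a 29G needle held horizontally, bevel up, under 6× magnification. An injection will count as valid when it raises a subserosal pocket, and will otherwise be repeated. The scoring photograph will be taken 1 minute after the valid injection.

A reader unaware of sex will classify every node separately as marked or unmarked, with one or two marked nodes expected per mouse. The primary outcome will be the pattern of ink-marked positions at 1 minute, compared between sexes by Fisher's exact test.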